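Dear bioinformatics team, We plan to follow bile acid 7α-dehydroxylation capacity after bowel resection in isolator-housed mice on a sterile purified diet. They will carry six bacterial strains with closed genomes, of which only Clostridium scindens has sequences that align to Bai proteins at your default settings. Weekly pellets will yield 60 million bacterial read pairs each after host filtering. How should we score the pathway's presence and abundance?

Mouse DNA often eats into sequencing depth, but your target already allows for its removal. The design does resemble a risky one, in which a few markers stand for a population in a disturbed habitat. Counts then run high if other residents carry similar markers. In short bowel patients, baiA, baiB, baiCD, baiF and baiH can all be detected with hardly any secondary bile acids, probably because bacteria without the pathway contribute homologs.

That error requires a second source of matching reads, and your community has none. Surgery can change the proportions of the six strains, but the other five still have nothing that aligns.

We will therefore use our default search, sum the bai hits, and normalise for gene length and bacterial read count. You will receive a detection call and a relative abundance for each mouse each week.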